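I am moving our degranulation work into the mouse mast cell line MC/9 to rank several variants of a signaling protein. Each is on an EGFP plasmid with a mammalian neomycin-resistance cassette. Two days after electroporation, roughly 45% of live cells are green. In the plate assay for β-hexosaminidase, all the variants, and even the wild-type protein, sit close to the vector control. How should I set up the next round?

The enzyme in each supernatant comes from all the cells in the well, and over half of yours lack the construct. Their secretion compresses differences between variants to less than half their true size. Although stable lines take a week or more to select, a single day of G418 can bring electroporated RBL-2H3 cells from about half positive to nearly 90%. Support is limited to that line and one laboratory, and the reason for the speed is unknown, so begin with an MC/9 pilot.

1. Electroporate your EGFP vector, using at least twice your usual cell number. Keep your working settings. For reference, the RBL-2H3 starting recipe is 6 million cells in 600 µl DMEM with 25–50 µg DNA, at 250 V and 950 µF.
2. Rest the cells for 24 hours in complete medium without G418.
3. Split the culture and give one portion 0.6 mg/ml G418 for the following 24 hours.
4. Measure the green fraction of live cells without drug (p) and with drug (q). Relative yield should be about p/q if positive cells are unharmed, but count the survivors. If enrichment is weak, titrate the dose within the same window.
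5. Confirm by blot that transgene product per microgram of lysate rises.
6. If the pilot works, treat all variants and the vector control identically, so that drug exposure cannot explain a difference.
7. At 48 hours, wash out the drug and remove dead cells, using density separation if needed for these suspension cultures. Plate equal viable numbers, sensitize with IgE, and challenge with antigen or buffer.
8. Calculate release as supernatant activity/(supernatant activity + lysate activity), including spontaneous release for every variant.

Selected controls must remain responsive with low background. Include a known enhancer before calling any variant inactive, and expect some negative cells to survive.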